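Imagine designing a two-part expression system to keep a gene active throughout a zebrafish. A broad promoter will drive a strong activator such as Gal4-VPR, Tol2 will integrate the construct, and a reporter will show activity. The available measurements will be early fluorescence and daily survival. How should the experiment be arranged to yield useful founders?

A founder must survive and then transmit the transgene. Expected founders therefore equal N × s × t, where N is embryos injected, s is the fraction reaching adulthood, and t is the fraction of adults transmitting.

Increasing N helps only when s is appreciably above zero. Under the ubiquitin B promoter, 15 pg of Gal4-VPR plasmid with transposase takes survival essentially to zero by day five. Most embryos survive QF-VPR, with similar early fluorescence. Hence choose QF-VPR, avoiding very high doses, which also lower s. Test each resulting line, since a viable one can be too weak.

With another broad promoter, the ranking may carry over, making QF-VPR a cheap precaution for new builds. Where switching is costly, inject matched Gal4, QF and frameshifted drivers at 15 pg and your working dose, with transposase and matching reporters, and score through day five.

If the frameshifted group also dies, troubleshoot the injections. If Gal4 larvae stay healthy and bright, keep Gal4. If only they die, build with QF-VPR.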